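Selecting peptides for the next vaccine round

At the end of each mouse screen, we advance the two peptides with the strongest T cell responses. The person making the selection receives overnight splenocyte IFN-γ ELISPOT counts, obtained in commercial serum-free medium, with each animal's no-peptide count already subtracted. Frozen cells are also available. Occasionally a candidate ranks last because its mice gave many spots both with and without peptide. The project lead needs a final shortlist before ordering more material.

1. Hold the ranking. Medium ingredients can stimulate just one immunization group, and subtraction may then remove genuine responders.
2. Split every mouse's thawed cells between the commercial medium and supplemented base RPMI without serum, albumin or substitutes. Running both controls for freezing.
3. Test no peptide, irrelevant peptide and matching peptide in each. Stop within 24 hours, since longer protein-free culture needs validation.
4. If background collapses only in RPMI and matching-minus-no-peptide responses survive, rank all candidates using RPMI, because the original scores may understate recall. Otherwise, investigate before ordering.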